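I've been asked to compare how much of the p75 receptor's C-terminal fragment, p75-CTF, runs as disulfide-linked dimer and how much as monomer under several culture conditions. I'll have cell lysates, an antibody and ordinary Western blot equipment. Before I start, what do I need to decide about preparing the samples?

I would normally omit reductant, but p75-CTF can then smear and leave little monomer to measure. Adding 1% β-mercaptoethanol appears to clear that up while retaining Cys257-linked dimer.

If my lanes smear, I'll run equal, identically heated aliquots of one dimer-containing lysate at 0% and 1% final, well separated on one gel. I want less smear with no weakening near 50 kDa. Even that won't tell me the true proportions in cells. Provided the check passes, I'll use 1% throughout, report it and compare ratios only among samples prepared alike.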